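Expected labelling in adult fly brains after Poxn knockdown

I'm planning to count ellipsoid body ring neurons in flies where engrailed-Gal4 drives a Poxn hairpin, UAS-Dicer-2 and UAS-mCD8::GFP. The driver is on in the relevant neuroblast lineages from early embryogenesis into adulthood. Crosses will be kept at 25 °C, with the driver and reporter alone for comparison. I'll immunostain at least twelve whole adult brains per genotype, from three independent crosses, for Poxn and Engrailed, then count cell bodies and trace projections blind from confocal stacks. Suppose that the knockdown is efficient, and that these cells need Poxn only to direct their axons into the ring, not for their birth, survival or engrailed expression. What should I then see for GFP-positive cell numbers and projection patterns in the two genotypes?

Membrane-bound mCD8::GFP outlines the cell bodies and processes of neurons in which engrailed-Gal4 is active. The hairpin, helped by Dicer-2, removes Poxn from those same cells. Losing a transcription factor could make neurons seem to vanish if it also switched off their marker, but under your assumptions engrailed expression does not need Poxn. The cells will therefore stay green even when Poxn staining is gone. The extra UAS transgenes might share out Gal4 and dim the GFP slightly, but that is unlikely to hide cell bodies in confocal stacks.

You should see about the same number of GFP-positive cell bodies in the relevant clusters of both genotypes, because their birth and survival are unaffected. Engrailed staining should also be similar, while Poxn should be clear in control cells and weak or absent after knockdown. Identify the clusters by position, GFP and Engrailed in both groups.

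The difference will be in the projections. Control axons should enter the ellipsoid body and form the usual ring. After knockdown, the labelled axons should largely fail to form that ring, and may stall, wander or end in neighbouring neuropil. Your assumptions do not predict which route they will take, and severity may vary among brains. Normal cell numbers with a missing or disrupted GFP-labelled ring is the expected signature of a targeting defect.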